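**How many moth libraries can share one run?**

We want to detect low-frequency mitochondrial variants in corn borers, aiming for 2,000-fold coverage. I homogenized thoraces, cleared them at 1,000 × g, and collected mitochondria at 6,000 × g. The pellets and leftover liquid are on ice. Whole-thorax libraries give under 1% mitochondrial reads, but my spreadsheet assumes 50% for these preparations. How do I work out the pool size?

**Best answer:** Save that liquid, spin it at 13,000 × g for 10 minutes at 4 °C, and make libraries from the new pellet. Lots of thoracic nuclear DNA stays suspended at 1,000 × g and lands at 6,000 × g, so your present pellets would probably still give under 1%. The best middle force isn't established for every moth, so compare fractions with whole tissue by mitochondrial and nuclear qPCR and adjust it. Then measure the mitochondrial read fraction in a pilot. Pool size is run bases × that fraction ÷ (2,000 × mitogenome length).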